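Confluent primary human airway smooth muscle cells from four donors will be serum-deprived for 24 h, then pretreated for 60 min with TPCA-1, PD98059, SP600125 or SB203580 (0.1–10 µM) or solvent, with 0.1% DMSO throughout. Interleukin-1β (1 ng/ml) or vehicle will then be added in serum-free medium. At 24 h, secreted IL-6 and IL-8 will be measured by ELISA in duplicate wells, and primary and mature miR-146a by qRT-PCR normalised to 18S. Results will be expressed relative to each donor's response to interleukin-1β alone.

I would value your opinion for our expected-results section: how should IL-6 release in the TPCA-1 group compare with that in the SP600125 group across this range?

The IL-6 being measured begins as transcription triggered by the interleukin-1 receptor, which activates both IKK2 and the MAP kinases. The IL-6 promoter depends heavily on NF-κB, so inhibiting IKK2 with TPCA-1 cuts production near its source. SP600125 inhibits JNK, whose contribution through AP-1 is usually secondary, and leaves NF-κB available to drive the gene. Its selectivity is poor near 10 µM, so effects on other kinases could trim transcription or message stability, but probably not enough to rival IKK2 blockade.

The message must then be translated by living cells, which raises the possibility that toxicity could mimic inhibition. Blocking NF-κB can weaken survival signalling, but explaining a large fall in IL-6 would require losing much of the monolayer early in the incubation. That is unlikely for confluent, quiescent airway smooth muscle exposed to these concentrations and 0.1% DMSO for about a day. Loss on that scale would also be evident as detachment and poor RNA recovery.

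Once made, IL-6 is secreted promptly, leaving little inside the cells, and accumulates fairly stably in the medium. Some may be taken up or adsorb to plastic under serum-free conditions, but neither loss should differ appreciably between inhibitors. The ELISA therefore reflects cumulative production, and normalising to each donor's interleukin-1β response preserves the comparison.

IL-6 release should fall in a concentration-dependent manner with TPCA-1, while remaining close to the interleukin-1β control with SP600125. As a rough expectation, TPCA-1 will have a small effect at 0.1 µM, inhibit clearly around 1 µM and remove most of the induced release at 10 µM. SP600125 should produce at most a modest reduction at the top concentration, leaving IL-6 markedly lower in the TPCA-1 group across the middle and upper range.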